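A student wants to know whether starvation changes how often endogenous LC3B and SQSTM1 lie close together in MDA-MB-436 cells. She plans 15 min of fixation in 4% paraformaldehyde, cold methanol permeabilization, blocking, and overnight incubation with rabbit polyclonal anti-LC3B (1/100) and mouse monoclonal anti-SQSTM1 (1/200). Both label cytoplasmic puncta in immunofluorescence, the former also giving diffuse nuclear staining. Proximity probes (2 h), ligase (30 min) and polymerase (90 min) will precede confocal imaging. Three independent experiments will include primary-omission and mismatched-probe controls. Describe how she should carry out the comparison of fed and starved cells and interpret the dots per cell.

A dot forms only when the rabbit and mouse antibodies bind within roughly 40 nm of each other. Could off-target binding inflate the count? Omission controls do not test that, but a stray antibody usually lacks a partner close enough to give a signal. Both antibodies label the expected puncta, and diffuse nuclear staining fits the known nuclear pool of LC3B. Any steady background would be shared by fed and starved cells, slightly compressing the fold change. To create a difference, it would have to be both substantial and responsive to starvation, which nothing here suggests.

She should therefore process fed and starved cells in parallel, acquire z-stacks with identical settings, and count cytoplasmic dots blind, using one threshold, in roughly 50 to 100 cells per condition. After confirming that the controls are nearly blank, she should compare the three pairs of experiment means and report the fold change with its uncertainty. Reproducibly more dots per cell means that starvation increases the number of close LC3B and SQSTM1 pairs at that time point, and fewer dots means that it reduces them.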